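Dear colleague,

It is easy to misread dark fibroblasts as resting ones. In a recently injured mouse heart, the reporter for activation misses most activated cells, probably because it lights up late. Comparing bright with dark therefore understates what activation changes.

Likewise, one tool for deleting a receptor gene in mouse interneurons leaves many marked cells with working receptors, for reasons unknown, and these dilute the effect. In each case, cells the tool missed contaminate a supposedly uniform group. Now to your proposal.

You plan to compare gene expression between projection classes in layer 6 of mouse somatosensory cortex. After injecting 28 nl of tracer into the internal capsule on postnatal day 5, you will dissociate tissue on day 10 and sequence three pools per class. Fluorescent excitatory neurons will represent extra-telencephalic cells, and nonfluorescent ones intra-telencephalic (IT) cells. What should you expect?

Your second pool is defined by a tool's silence, so it inherits everything overlooked, just as the dark fibroblasts do. Expect diluted differences and false IT markers. These injections label mainly neurons born on embryonic day 13.5 and miss the non-callosal day 12.5 cohort, possibly TLE4-positive layer 6 cells. They could even make IT neurons seem the older class.

As with measuring each interneuron's receptor current, you need evidence from each cell. Saturate the corpus callosum on day 5, before transient IT axons are pruned, with 0.5% fluorescent cholera toxin B in a second color, about 460 nl at each of two sites. Collect callosally labeled neurons from the opposite hemisphere as IT, and keep doubly negative cells in their own tube.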